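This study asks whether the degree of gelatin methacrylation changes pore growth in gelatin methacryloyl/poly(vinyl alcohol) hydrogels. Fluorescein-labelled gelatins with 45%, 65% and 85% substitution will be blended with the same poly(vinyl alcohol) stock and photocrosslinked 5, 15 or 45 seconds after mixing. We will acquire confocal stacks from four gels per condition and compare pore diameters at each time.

Before comparing formulations, we will check pores for gelatin droplets trapped during coarsening. Even when accurately segmented, these act as walls in a distance transform and can halve diameters. If confined to one gelatin, they would imitate a substitution effect.

Matrix islands fully enclosed by pore space in 3D will therefore be relabelled as pore, and diameters calculated from both original and edited masks. Because relabelling remains unvalidated, we will also measure between walls manually, disregarding droplets, in gels with and without them. Any gap that relabelling closes will not count as altered pore growth.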